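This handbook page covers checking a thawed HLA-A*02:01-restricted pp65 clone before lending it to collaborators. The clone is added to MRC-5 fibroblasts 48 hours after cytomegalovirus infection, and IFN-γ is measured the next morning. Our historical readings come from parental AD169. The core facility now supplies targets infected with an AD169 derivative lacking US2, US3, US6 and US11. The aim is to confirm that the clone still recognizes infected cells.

1. Read the strain record. Late-added pp65 clones can fall to background against TB40-BAC4, probably because it combines less pp65 with retained US11. Our targets have AD169's antigen supply and no US11, so proceed normally.
2. Dilute supernatants serially, because a clear signal is expected.
3. Calculate (infected − uninfected) / (peptide-loaded − uninfected) to correct for background and clone activity. Treat weak responses as grounds to check the clone and the infection.
4. Confirm the working range on the first plate, since results are not uniform across labs.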